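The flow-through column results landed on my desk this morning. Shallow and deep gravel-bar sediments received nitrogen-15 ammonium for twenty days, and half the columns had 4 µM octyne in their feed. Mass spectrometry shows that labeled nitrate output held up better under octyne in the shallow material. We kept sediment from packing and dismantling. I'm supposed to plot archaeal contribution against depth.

The label tells me where the nitrogen came from, but it cannot identify who oxidized it. Even continuously supplied octyne might leave sediment bacteria active, and weaker inhibition in shallow material would create this very trend. Before plotting, I'll compare bacterial amoA at packing and dismantling. If it increased in the octyne columns, I'll fit labeled nitrate and gene counts from treated and untreated columns together, allowing for flow and giving each depth its own inhibition factor. Meanwhile, my axis will read "octyne-resistant nitrification, possibly including bacteria."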